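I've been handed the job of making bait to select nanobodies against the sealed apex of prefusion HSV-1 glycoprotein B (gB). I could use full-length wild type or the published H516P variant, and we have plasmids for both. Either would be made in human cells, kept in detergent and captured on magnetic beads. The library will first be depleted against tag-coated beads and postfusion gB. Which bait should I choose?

Most people would fear that collapsed wild type will pull out postfusion binders, but the depletion step is there to remove those.

What bothers me is relying on a variant to lack just one property. A residue can support several, and replacing it puts them all at risk. I remember that swapping one cysteine in bacterially made AMPK also removes a self-phosphorylation that stabilises the enzyme's drug pocket, possibly because oxidation of that cysteine drives it.

Here the swap puts a proline in the central helix to prevent the postfusion form. But that helix is also straight in closed gB, which is probably why H516P settles into an open, primed intermediate. Its apex is cracked, so my bait would lack the very surface I want recognised. I could still recover binders to epitopes shared by primed and closed gB, and wrongly take their preference over postfusion protein as success.

I'll choose wild type, residues 31–904, keeping the tethering helix and membrane-proximal region that restrain it. Extracted in DDM/CHS at pH 8, it should be around 80% closed, which I'll confirm by cryo-EM subclassification. If later rounds need uniformly closed bait, I'll make the S392C/A527C disulfide version without proline, and retest its hits on wild type, since the cross-link distorts the loop around residue 392.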